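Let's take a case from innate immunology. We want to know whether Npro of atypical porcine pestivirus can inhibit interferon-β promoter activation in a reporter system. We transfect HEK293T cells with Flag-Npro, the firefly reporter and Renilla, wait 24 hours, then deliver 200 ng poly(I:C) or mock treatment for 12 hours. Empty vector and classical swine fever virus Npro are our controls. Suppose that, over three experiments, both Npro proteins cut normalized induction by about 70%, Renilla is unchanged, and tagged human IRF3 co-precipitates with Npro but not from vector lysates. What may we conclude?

We first notice that HEK293T cells express very little TLR3, so they respond poorly to poly(I:C) simply added to the medium. They respond when it is delivered into the cytoplasm, where RIG-I and MDA5 signal through MAVS and TBK1 to IRF3. Would this undermine our experiment? It would if the vector controls had failed to respond, leaving us nothing to inhibit. But we have induction over mock treatment, and a known antagonist, classical swine fever virus Npro, suppresses it as expected. The pathway is working, and the receptor detail simply tells us that we are most likely studying cytosolic RNA sensing.

The remaining controls support a straightforward reading. Because Renilla is unchanged, the lower ratio reflects a fall in firefly output, and general toxicity, poorer transfection or a broad shutdown of expression is an unlikely cause. Empty vector accounts for the effect of introducing plasmid DNA, and the inhibition holds over three experiments.

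We may therefore conclude that Npro of atypical porcine pestivirus inhibits poly(I:C)-induced activation of the interferon-β promoter in this system, by about 70%, which is comparable to the positive control under these conditions. We may also conclude that it associates with tagged human IRF3 in cell lysates, since IRF3 is not recovered without it.

Together, these findings make IRF3 a good candidate for its target. Co-precipitation does not tell us whether the contact is direct or whether it causes the inhibition, and equal suppression need not mean that the two proteins act identically. Classical swine fever virus Npro promotes proteasomal degradation of IRF3, so we would naturally go on to examine IRF3 abundance, phosphorylation and nuclear entry, and later to work in porcine cells. Those experiments would address mechanism and relevance to the host, while the question we set out to ask already has its answer, which is yes.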